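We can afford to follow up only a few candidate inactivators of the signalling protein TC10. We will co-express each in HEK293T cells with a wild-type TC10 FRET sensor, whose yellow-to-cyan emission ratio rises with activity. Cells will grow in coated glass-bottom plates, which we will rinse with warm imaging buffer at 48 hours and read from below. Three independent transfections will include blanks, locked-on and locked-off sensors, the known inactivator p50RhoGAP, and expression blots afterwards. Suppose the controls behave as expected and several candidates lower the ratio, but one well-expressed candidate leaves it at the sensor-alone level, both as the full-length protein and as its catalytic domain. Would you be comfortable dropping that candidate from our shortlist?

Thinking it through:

A flat ratio argues against a candidate only if that protein had a fair chance to lower it. Could the sensor already be sitting at its floor? Not if p50RhoGAP and several other candidates push it down. Their effect shows that there is active TC10 available to switch off, and that sensor expression is not so high that it swamps every added regulator.

Might the candidate be present but dormant? Many GTPase-activating proteins are autoinhibited or held away from their substrates, so a full-length negative alone would leave me uneasy. But the isolated catalytic domain should be free of most such restraints, and a soluble domain can reach the cytoplasmic face of membranes by diffusion. Both forms are well expressed and both fail. An essential partner or modification missing from HEK293T cells remains conceivable, although nothing here points to one.

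What about the handling before the read? Rho family signalling responds to adhesion and temperature, so detaching or chilling cells could silence one regulator while sparing the positive control. These cells stay attached to coated glass, receive warm buffer and are measured where they grew. The rinse also removes fluorescent medium and floating dead cells, and the sensor-alone wells get the same treatment. I see little room there for a selective false negative.

Could the candidate change cell number or shape enough to hide a real drop? Fewer cells would reduce yellow and cyan together, which largely cancels in the ratio once blanks are subtracted. Any remaining optical effect would have to offset the decrease almost exactly, for two different constructs, across three independent transfections. That seems far less likely than the protein simply having little activity towards TC10.

Yes, I would be comfortable dropping it. The result does not exclude a role in every cell type, but I am fairly confident that it is a sound basis for allocating limited follow-up, and I would go ahead with the screen as planned.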